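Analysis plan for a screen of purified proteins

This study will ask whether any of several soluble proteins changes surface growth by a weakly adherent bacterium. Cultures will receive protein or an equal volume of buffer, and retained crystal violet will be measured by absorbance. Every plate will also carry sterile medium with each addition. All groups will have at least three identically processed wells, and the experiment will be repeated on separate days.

Analysis will begin with a plot of unadjusted absorbances, pairing each culture group with its sterile equivalent. No background will be removed before this review.

The review is needed because a sterile control can exceed the reading it is meant to correct. PLL lectins produce this pattern in assays of Photorhabdus laumondii TT01, conceivably through non-specific retention of stain on the well surface. Subtraction then gives physically impossible negative biofilm. Whether the present proteins act similarly will be judged from their own controls.

Any sterile group clearly above its paired culture, whether it contains protein or buffer, will be disqualified as a blank. Truncating corrected values at zero will not be permitted.

As a practical measure of staining change, we will calculate mean unadjusted protein culture minus mean unadjusted buffer culture within each plate, then summarize across days with a confidence interval. An interval spanning zero will be described as no detectable change in staining.

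For every protein with a disqualified control, this contrast will be the reported outcome, accompanied by the separate sterile readings.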